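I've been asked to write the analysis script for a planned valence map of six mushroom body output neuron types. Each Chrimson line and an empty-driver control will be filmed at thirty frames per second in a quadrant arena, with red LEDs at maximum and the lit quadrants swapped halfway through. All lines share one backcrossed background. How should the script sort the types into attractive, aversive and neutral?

People will ask first about genetic background, but the backcrossing takes care of that.

What bothers me is giving each thing a permanent label from its response at one stimulus level. That is safe only if the response keeps its sign and stays visible as the level rises. If the curve bends back or crosses zero, the label depends on where I happened to sample, and no statistic computed there can tell me so.

My labels would all come from maximum red light. For some of these output neurons, the activation effect points one way at low intensity and the other way at high. The controls' own preference can reverse too. I don't know how widespread this is, and the cause hasn't been established. Still, my script could print "aversive" for a type that attracts in dim light, or "neutral" for one whose effect has vanished at the top.

So the design has to change before I write the classifier, since neither a sign nor a null at maximum can be assumed to hold below it. I'll request 1, 5, 20 and 100 percent for every line and the control, with one pulse pattern throughout. The input table will include measured irradiance and walking speed, so that I can flag scores from flies that barely move.

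The script will subtract the control mean at the matching dose, give confidence intervals, adjust for multiple comparisons and test the genotype-by-dose interaction. Its output will be a curve for each type. "Neutral" will become "no effect detected at these doses", and "attractive" or "aversive" will appear only beside an irradiance, after replication in fresh flies.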